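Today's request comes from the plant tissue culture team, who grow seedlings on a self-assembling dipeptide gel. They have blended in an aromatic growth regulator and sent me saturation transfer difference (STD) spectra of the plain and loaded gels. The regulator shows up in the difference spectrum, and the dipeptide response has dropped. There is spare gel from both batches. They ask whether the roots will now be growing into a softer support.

My instinct says the regulator is knocking dipeptide off the fibres. But that assumes a fixed set of sites, and these fibres can grow by taking in either molecule. Seeing the regulator exchange does not exclude its being built in. Dipeptide STD could fall through slower release or a larger dissolved pool, so the gel could be firmer, softer or unchanged.

I need to locate both components. After checking that total dipeptide matches, I will let intensities plateau and integrate fully relaxed proton spectra against a coaxial standard. One minus visible over total concentration gives the solid fraction.

Next I will run carbon-13 cross-polarisation magic angle spinning spectra to see what is rigid, keeping the gels wet because drying precipitates solutes.

Broad regulator peaks with more solid dipeptide would suggest co-assembly and possible stiffening. No regulator peaks and only weak STD would suggest surface contact. More dissolved dipeptide would give me a real reason to expect softening.

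This scheme has little testing across gelators, so I will measure the storage modulus before replying.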